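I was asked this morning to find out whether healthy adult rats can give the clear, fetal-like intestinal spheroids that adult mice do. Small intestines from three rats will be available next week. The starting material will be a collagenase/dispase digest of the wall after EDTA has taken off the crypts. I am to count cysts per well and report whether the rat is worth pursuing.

Most people would begin by embedding the pellet in Matrigel domes. Yet that misses roughly two thirds of animals even in mice, so three empty rat cultures would tell me very little. The mouse cells do far better when they attach to a gel surface before being buried. Nobody should assume that carries over to rats, so I'll divide each digest equally between domes and sandwiches.

For the sandwiches, I'll solidify 150–200 µL Matrigel in 24-well plates and add washed cells in 250 µL liquid EGF/Noggin/R-spondin medium. They get a full hour at 37°C in 5% CO2. Afterwards I'll lift off the fluid and set 100–150 µL gel over whatever has stuck. Putting a cell-and-gel mixture on a coated well would skip the very step I need.

Both arms will receive that medium with 10 µM Y-27632 for 48 hours, then basal medium. I'll count from about day six and see whether the cysts survive passaging without mesenchyme or growth factors. A mouse digest alongside will show whether my handling works.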